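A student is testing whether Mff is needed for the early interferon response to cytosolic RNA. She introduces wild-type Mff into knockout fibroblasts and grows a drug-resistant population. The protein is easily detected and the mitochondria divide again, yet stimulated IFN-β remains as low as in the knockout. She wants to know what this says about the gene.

**1. How can cells end up with fission but little interferon?**

Stable expression can leave Mff overphosphorylated at serine 146, an AMPK site. This form drives fission but supports MAVS poorly, so abundance and morphology cannot validate the add-back.

**2. What should she measure before blaming the clone?**

She should compare phosphorylated Mff divided by total Mff with the parental ratio. The explanation rests on limited evidence, and a higher ratio would support it.

**3. How should she retest the gene?**

She should express wild-type Mff transiently, or S146A stably, and look for IFN-β induction above empty-vector controls.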